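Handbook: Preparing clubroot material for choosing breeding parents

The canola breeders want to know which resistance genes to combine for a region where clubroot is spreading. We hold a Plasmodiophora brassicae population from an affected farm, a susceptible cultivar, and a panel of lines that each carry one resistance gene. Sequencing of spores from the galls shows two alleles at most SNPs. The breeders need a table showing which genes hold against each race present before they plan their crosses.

Most people would first inoculate seedlings with one spore each, but more than four in five such attempts usually fail. Use the whole contents of one infected root cell instead. Its thousands of spores establish in most pots and usually give a nearly pure isolate, probably because one genotype dominates each cell.

1. Grow the population on susceptible canola for about five weeks at 20°C, so that spores are mature but galls have not decayed. Reserve tissue for parental DNA.
2. Release cells by gently shaking chopped fresh gall in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, in darkness at room temperature.
3. Under an inverted microscope, pick sharply outlined, spore-filled cells, which keep their original shape. Reject leaking cells and any with internal boundaries, which indicate several cells.
4. Pass each through fresh water drops until no free spores are visible, because strays can bring in other genotypes.
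5. Free the spores by gently vortexing each cell with small beads in 100 µL of water for about 12 minutes. Apply this to three six-day-old susceptible seedlings in one pot, and harvest after five weeks.
6. Screen every isolate with SNP markers that show both alleles in the parent, since an occasional isolate stays mixed.
7. Sequence purified spores of parent and isolates to about 40× or more. Use identical filters that retain mixed calls, such as depth of at least 10 and minor-allele frequency of at least 5%. Divide mixed SNPs by all called SNPs. Accept about 1% or less, and otherwise re-isolate.
8. Test several accepted isolates per gall on the panel, because a gall can hold races that bulk testing hides.

Report isolates as nearly pure, since rare genotypes can escape detection. The evidence comes from one laboratory using fresh, chamber-grown canola galls of Canadian strains, so never skip verification.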